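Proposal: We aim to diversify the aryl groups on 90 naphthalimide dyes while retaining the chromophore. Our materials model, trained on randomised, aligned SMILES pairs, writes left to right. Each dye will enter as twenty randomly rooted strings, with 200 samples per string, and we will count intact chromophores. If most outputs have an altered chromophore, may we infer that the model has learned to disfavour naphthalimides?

Review: The inference treats the location of an edit as a judgement about content, although the part being scored will move around within the input. Where a sequence model has learned from examples that start identically and diverge later, position probably helps decide what gets changed.

Many of your random roots will lie in the aryl groups, and even a root inside the chromophore may lead straight out of it. I would suspect inflated chromophore loss, which you would then misread as a chemical preference. Support for this comes from limited work on ligands, so it needs testing for dyes and for this model.

Please add inputs that write the naphthalimide first, since the opening is the part most likely to survive. Generate shuffled, non-canonical SMILES, inspect the atom output order, and select for each dye a string that starts in the chromophore and finishes it earliest. Compare these with your random roots on a dozen dyes, at 4,000 samples per dye in each arm. If order is responsible, retention should rise, and the full run should then use chromophore-first strings.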